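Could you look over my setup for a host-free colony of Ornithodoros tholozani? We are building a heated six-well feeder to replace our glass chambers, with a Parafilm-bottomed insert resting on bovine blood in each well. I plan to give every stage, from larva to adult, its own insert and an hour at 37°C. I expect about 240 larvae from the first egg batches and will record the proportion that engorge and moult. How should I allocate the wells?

Larvae of this species feed poorly through membranes in bench experience, yet they engorge and moult after a night immersed in blood. Your new feeder still puts film between tick and meal, so it risks stalling the colony at its first feed.

Hold the larvae until 14–32 days after hatching. Put five in each 1.5 mL conical tube with 100 µL of heparinized bovine blood, no more than a week old and PCR-negative for *Borrelia*. Leave the tubes overnight in a 35°C water bath. Remove the blood, wash the larvae three times in phosphate-buffered saline, and dry them on tissue. House engorged larvae singly in ventilated tubes, in darkness at 25°C and 80% relative humidity.

Deaths should average under one in ten, but count engorgement and moults per larva exposed to learn your yield. Immersion is a workable way to rear this tick, although it is not proven better than membranes under matched conditions.

Allocate all six wells to nymphs and adults, perforate the film with a 23-gauge needle for first-stage nymphs, and feed the larvae in tubes.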